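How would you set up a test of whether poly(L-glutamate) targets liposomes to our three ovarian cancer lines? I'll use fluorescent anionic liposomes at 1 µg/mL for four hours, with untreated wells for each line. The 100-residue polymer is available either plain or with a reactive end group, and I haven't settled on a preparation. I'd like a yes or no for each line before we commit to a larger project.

Best answer: Differences in autofluorescence between lines are covered by your untreated wells. The harder problem is that you want a verdict on a molecule whose behaviour may depend on how it is mounted. A polymer draped across a surface is thought to display many binding groups together. Planted densely by one end, it probably becomes a hydrated barrier, rather like a polyethylene glycol coat.

If you buy the reactive version and couple as much as will fit, you may bury the liposomes' natural stickiness without gaining anything. You could then record three negatives for a polymer that would have worked in another format.

In one ovarian cancer line, poly(L-glutamate) end-grafted near its limit of 0.15 weight equivalents gives about ten times less association than bare liposomes, even at similar charge. Adsorbed over poly(L-arginine), it gives about ten times more. Your lines may differ, and grafting isn't always harmful: lipid-anchored hyaluronan can enhance uptake in liver cancer cells with abundant CD44.

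Buy the plain polymer and adsorb it over a poly(L-arginine) layer. Don't substitute direct adsorption onto cationic liposomes, which gives no benefit, possibly because the film is unstable. If the larger project might need a graft, make that a separate arm. In every line, run bare liposomes at the same dose, subtract the untreated signal, correct for particle brightness and report each format as its own ratio to bare.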